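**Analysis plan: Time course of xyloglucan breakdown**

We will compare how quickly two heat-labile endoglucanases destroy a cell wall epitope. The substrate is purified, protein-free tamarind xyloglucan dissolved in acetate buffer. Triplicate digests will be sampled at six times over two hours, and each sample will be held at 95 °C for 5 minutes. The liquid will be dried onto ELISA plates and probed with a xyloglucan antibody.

The standard approach is to heat-stop every sample, and its weakness is that heat can deplete soluble arabinogalactan and rhamnogalacturonan-I signals in digests of un-pretreated biomass. Those glycans probably precipitate with the proteins that carry them. Our substrate is a purified polysaccharide with no attached protein, and we are reading only xyloglucan. That concern does not apply, so we will keep the heat stop, which also fixes each sampling time and prevents digestion while plates dry.

No-enzyme controls and enzyme-only blanks will be processed alongside the digests. All samples will be coated at one dilution, chosen so that undigested substrate falls within the assay's responsive range. At each time, we will calculate:

Signal remaining (%) = 100 × (digest − enzyme-only blank) / (no-enzyme control − buffer blank)

We will plot the mean and standard deviation against time for each enzyme. Short oligosaccharides do not stick to the wells, so successful digestion should lower the signal. A reducing-sugar assay on the same samples will provide an independent check of hydrolysis.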